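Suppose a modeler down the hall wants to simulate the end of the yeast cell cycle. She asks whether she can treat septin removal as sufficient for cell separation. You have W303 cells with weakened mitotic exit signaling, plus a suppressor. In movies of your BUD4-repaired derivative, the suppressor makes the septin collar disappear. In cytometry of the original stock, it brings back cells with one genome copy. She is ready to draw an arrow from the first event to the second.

Before she draws it, ask yourselves which cells did both things. You haven't shown that any did. W303 normally makes a shortened Bud4, and repairing it can change the outcome. Repaired cells may remove their septins, constrict and even make colonies, yet enter the next cycle unseparated. Her rule could be false in the very cells you filmed.

So you vary BUD4 on purpose. Make the control, the defect, the suppressor and the combination with each allele, all with the same septin and myosin tags. Use the natural truncation, because a deletion can release septins on its own. Plate all eight, and follow their DNA from G1 into the second cycle. Film the repaired four and at least the truncated defective and suppressed strains.

Now check that both backgrounds show the defect, and give each its own four columns: clearance, constriction, division and growth. If rings constrict but 1C never returns, her model needs another step, probably septation or separation. We don't know the mechanism, and suppressors differ, so test yours before she codes it.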